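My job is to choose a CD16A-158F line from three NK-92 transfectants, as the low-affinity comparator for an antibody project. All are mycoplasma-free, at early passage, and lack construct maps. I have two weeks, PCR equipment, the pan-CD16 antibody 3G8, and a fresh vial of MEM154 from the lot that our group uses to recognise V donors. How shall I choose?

Anyone would first ask whether the antibody has gone off, but this is a fresh vial from a working lot.

What bothers me is that I'd be choosing a line for failing to respond, in a test calibrated on something else. When thresholds differ, a perfectly capable subject can register nothing. I remember that filaments for testing rats' paws often stop short of the force needed on a feeding rat's chin, which can feel perfectly well.

Donor cells are my paw, and the transfectants my chin. Picking the dimmest line could give me a V comparator, and I'd then conclude that the variant makes no difference.

MEM154 can be weak on 3G8-positive NK-92 that express V, probably because receptor density is far below that of primary NK cells. Its success with donors doesn't make weak staining mean F.

I'll use 3G8 only to confirm expression, then amplify and sequence each line's cDNA through residues 48 and 158. Parental NK-92 and a control lacking reverse transcriptase go in too. I'll choose a line only if its sequence says F.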